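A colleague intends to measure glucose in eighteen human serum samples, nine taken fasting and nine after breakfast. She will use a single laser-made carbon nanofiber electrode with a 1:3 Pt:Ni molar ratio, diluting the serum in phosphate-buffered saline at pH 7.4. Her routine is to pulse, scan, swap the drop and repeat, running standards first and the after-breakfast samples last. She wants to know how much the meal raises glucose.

The plan needs one more step between scanning and swapping the drop. A reused electrode of this kind loses glucose oxidation current over successive scans, and the strongly negative pulse does not stop that. Her last samples could therefore read low, shrinking the apparent effect of breakfast. The loss occurs at 10 mM and may differ at her diluted levels, but the following procedure works in diluted human serum. Potentials are versus Ag/AgCl.

1. Condition the new electrode with five cycles, using fresh buffer each time. This lowers the background and makes the nickel peaks clearer.
2. Dilute each serum fivefold in the buffer. Recovery should then be nearly complete, whereas neat serum reads about fivefold low, even with a stronger pulse.
3. Add a 40 µL drop and apply −0.9 V for 20 s without stirring. Platinum generates the local hydroxide that lets oxidized nickel oxidize glucose.
4. Scan immediately from 0 to +0.8 V and back, trying 50 mV/s first.
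5. Leave the drop in place and hold at −0.2 V for 60 s. This is the essential addition, and it keeps the electrode reusable better than a hold at 0 or +0.2 V.
6. Replace the solution before the next pulse.

For each scan she should calculate R = |anodic current near +0.7 V / cathodic current near +0.5 V|, read it against buffer standards from the same electrode, and multiply the serum concentrations by five. R is linear to about 4 mM, with a detection limit around 0.3 mM. Anodic current alone suits very dilute samples but is linear only to about 0.5 mM.

She should also plot the raw currents, because the ratio can mask a decline, and include urate, ascorbate and sodium chloride controls, although their effects should be slight with this procedure. I recommend going ahead with the hold added after every scan.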